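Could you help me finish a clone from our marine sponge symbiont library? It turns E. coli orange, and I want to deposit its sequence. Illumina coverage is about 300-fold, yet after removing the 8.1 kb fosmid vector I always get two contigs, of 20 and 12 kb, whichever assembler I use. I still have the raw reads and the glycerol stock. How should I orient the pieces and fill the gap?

First establish whether there is a gap. Your circle could hold two independent fragments separated by two full vector copies, which short reads would collapse into one. It would measure about 48 kb, against 40 kb for an ordinary clone, and both sizes package well. How often this happens is not established.

1. Restreak the stock, because a mixture of clones can mimic this structure.
2. In reads that still contain vector, count the contig ends adjoining it. Two suggest one interrupted insert, and four suggest separate inserts. This check rests on geometry and has not been validated, so follow it with the next steps.
3. Obtain long reads and assemble the circle with vector included. This is the decisive step, and each backbone must be spanned by reads anchored in unique DNA on either side.
4. Digest with an enzyme whose only site is a single one in the backbone. Expect one fragment per vector copy, with sizes totaling your assembly.

If the contigs connect directly, deposit one insert. If vector divides them, deposit and classify them separately, and subclone to learn which produces the color.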